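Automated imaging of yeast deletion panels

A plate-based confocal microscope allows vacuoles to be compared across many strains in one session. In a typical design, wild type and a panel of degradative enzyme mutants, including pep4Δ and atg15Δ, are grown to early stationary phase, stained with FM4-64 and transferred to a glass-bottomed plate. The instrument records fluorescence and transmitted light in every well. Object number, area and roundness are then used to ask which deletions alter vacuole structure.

FM4-64 marks whichever membranes it has reached, and its progress from the cell surface to the vacuole depends on both growth phase and genotype. A journey allowed 30 minutes in log phase should be allowed some 3 hours in early stationary wild type. In pep4Δ and atg15Δ it takes longer and is often incomplete at 3 hours. A single staining schedule for the plate can therefore make slow strains score as fragmentation hits. The essential safeguard is to determine a chase for every strain.

1. Choose the culture age for reading the plate. About 32 hours from OD600 0.2 is workable in synthetic glucose medium with casamino acids at 30 °C, but check growth in the vessels actually used.
2. Reserve cell-free medium from each culture for all staining steps, as fresh medium may suppress internalization of vacuolar membrane proteins.
3. For a calibration plate, expose cells to 2 µM dye for 5 minutes and wash. Chase at 30 °C for 3 hours, adding 4 and 5 hour wells for the mutants.
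4. In each well, determine the percentage of cells with a distinct vacuolar rim and the percentage with surface or punctate fluorescence. Confirm rims in the transmitted light channel.
5. Assign each strain the shortest chase that identifies its vacuoles reliably.
6. On the experimental plate, stagger dye addition so that wells are read at equal culture age. Provide wild-type wells for each longer chase.
7. For strains that never label fully, segment from transmitted light or a separate marker, and report the incomplete percentage. Protein markers need validation, because many move into the lumen at this stage.

The 3 hour figure is a practical starting condition with a narrow, qualitative basis, and the cause of the delay is unknown. Longer chases and stronger pulses remain unproven remedies in the mutants. Repeat the calibration whenever the medium or strain background changes.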